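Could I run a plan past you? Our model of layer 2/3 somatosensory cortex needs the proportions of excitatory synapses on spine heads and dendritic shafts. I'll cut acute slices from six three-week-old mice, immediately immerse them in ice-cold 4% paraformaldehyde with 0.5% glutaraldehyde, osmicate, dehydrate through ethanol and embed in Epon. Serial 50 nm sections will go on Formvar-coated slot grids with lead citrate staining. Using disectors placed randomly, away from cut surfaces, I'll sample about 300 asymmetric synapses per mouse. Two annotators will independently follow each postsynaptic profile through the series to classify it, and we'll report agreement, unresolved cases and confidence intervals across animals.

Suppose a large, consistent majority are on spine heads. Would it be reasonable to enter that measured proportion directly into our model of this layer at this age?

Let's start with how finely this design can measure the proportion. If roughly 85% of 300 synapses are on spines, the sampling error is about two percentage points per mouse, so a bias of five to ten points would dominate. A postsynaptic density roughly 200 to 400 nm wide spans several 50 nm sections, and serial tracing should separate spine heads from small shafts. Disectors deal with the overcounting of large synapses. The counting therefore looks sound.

Could the preparation introduce a bias that large? It would have to change what a synapse contacts or its chance of being counted. Slices can grow new spines during prolonged recovery, but yours are fixed immediately and sampled away from the damaged surfaces. Aldehyde immersion and dehydration can also shrink spine heads, which matters when a model takes its dimensions from the micrographs. Here we need only a ratio of counts. A shrunken head followed through serial sections is still a head, and the disector counts its synapse once regardless of size. Shrinkage of the sampled volume affects both categories together and cancels.

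The result will therefore support the division of asymmetric synapses between spines and shafts in layer 2/3 somatosensory cortex at three weeks, with the unresolved cases showing how far ambiguous profiles could move it. It will not establish that proportion for other ages or for a particular cell type. Nor would the same images necessarily give living head volumes or synapse densities. Evidence on head shrinkage is mixed across preparations, so you would need to check it in your own tissue if you later wanted dimensions.

Go ahead with six mice and about 300 synapses each, and enter the measured proportion directly, with its confidence interval across animals.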